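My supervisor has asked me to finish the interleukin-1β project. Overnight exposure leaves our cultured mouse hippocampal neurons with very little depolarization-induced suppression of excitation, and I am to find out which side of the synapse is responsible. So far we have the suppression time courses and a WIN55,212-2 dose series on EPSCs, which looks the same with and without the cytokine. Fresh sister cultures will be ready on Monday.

Blaming postsynaptic synthesis is tempting, but even WIN's EC50 can miss badly impaired CB1, probably because strong agonists have receptors to spare. I need ligands that are less forgiving.

Monday's priority is therefore bath 2-AG, which sidesteps synthesis, at 0.1–10 µM or wider to reach both plateaus. Next comes the partial agonist THC at 0.01–1 µM, with WIN for comparison. I'll stimulate at 0.1 Hz because higher rates shrink partial agonist effects. I'll fit logistic curves to 100 × (1 − drug amplitude/baseline amplitude) and compare EC50s and maxima.

Blunted 2-AG and THC responses would mean weakened CB1 signaling, though not necessarily fewer receptors. Three normal curves would send me toward supply.

If 2-AG falls short, I'll examine degradation by repeating a submaximal dose with 1 µM JZL184, which should prolong the suppression. Capadenoson at 30 nM and cyclopentyladenosine at 10 nM will show whether A1 signaling suffers too.

Not every lab sees this split between agonists, so I'll check that it repeats in another plating.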